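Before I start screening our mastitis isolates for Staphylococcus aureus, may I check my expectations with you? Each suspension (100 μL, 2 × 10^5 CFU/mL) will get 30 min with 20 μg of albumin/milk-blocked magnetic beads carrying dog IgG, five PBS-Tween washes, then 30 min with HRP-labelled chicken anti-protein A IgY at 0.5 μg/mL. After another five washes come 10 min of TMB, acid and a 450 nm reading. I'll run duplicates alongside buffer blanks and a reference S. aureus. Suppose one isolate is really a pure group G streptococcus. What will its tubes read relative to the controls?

The first thing I'd consider is whether the streptococcus sticks to your beads, and it may well do so. Group G streptococci commonly carry protein G, which can bind dog IgG to some degree. Your blocker could help it along, since milk can contribute bovine IgG and native protein G also binds albumin from some species. Five washes won't necessarily remove cells held at many points.

Capture alone gives no colour, though, because the cells must also retain HRP. Protein G could bind a rabbit or goat conjugate through its Fc, but it doesn't appreciably bind chicken IgY. Recognition through the antigen-binding sites is also unlikely, as the IgG-binding domains of proteins A and G differ in sequence and fold. With only 2 × 10^4 CFU per tube and conjugate at roughly 2–3 nM, any cross-reaction would need to be fairly tight to survive the second five washes. Conjugate sticking directly to the dog IgG or blocker would appear equally in your blanks.

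The other route to colour is TMB oxidation without HRP. Streptococci lack the haem peroxidase activity that would do this efficiently, and any peroxide from so few washed cells is trivial beside that already in the substrate. Iron oxide in the beads can oxidise some TMB, but every tube contains the same 20 μg, so the blanks cover that too. Just separate the beads before reading.

I'd expect the group G tubes to read at or close to the buffer blanks and well below the reference S. aureus, which should turn clearly yellow after the acid. Some streptococci may remain on the beads, but they should stay unlabelled, and you would correctly score that isolate as negative.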